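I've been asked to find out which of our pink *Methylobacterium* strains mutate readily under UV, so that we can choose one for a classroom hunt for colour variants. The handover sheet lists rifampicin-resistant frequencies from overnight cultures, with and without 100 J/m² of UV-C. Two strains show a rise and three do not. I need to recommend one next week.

I can't reject those three yet. That exposure may have killed their would-be mutants, with regrowth hiding the loss. Even bacteria well supplied with error-prone polymerases can be UV-sensitive. The evidence comes from a few pseudomonads, so I'll check ours directly at 0, 2, 5, 10, 20 and 100 J/m², using independent cultures and plating immediately for survival. After dark regrowth, I'll divide each dose's median resistant fraction by the unexposed median. A strain counts as negative only if it also stays flat at low doses that it survives well.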